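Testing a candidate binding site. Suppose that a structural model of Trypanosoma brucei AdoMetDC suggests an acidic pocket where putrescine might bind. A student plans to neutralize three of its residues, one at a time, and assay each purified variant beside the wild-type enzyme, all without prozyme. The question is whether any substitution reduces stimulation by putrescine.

A weak response is informative only if the protein has had a fair chance to respond. Reportedly, this enzyme develops its full putrescine-stimulated activity after preincubation, whereas basal activity is unaffected. Assaying directly after mixing may thus shrink the wild-type reference and blur its difference from a defective variant.

Divide each protein, at 20–40 µM, between two tubes, and supplement one with 4 mM putrescine. Keep both at 37°C for 2 h, and only then add S-adenosylmethionine. Calculate stimulation as kcat/Km with putrescine divided by kcat/Km without it. Initial rates at a substrate concentration well below Km give approximately the same ratio, while saturating substrate can conceal the effect. Expect about 20-fold for the wild type.

A new variant need not share the wild type's timing or stability. Sample both tubes at several times to see whether stimulated activity levels off and basal activity holds. Where basal activity declines, use a shorter incubation, since a falling denominator exaggerates stimulation. Take forward for direct binding measurements those variants whose response remains small after these checks.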